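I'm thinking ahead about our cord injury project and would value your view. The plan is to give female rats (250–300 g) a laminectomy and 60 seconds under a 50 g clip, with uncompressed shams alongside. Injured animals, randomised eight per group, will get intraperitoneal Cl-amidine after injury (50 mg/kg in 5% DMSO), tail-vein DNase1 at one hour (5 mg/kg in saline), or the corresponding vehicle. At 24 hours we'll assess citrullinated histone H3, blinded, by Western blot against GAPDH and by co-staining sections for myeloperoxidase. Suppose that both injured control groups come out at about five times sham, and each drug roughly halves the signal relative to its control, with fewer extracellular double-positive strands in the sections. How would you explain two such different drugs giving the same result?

Let's draw the sequence: neutrophils enter the cord, PAD4 citrullinates their histones, and chromatin is expelled as extracellular traps.

DNase readily removes traps from cultured neutrophils because their DNA is exposed. Do we have that access in the cord? An intact barrier would largely exclude the enzyme, but clip compression opens it within minutes, so dosing at one hour is reasonable. DNase doesn't digest histones, so our blot also relies on the released material being cleared. Living tissue has drainage, proteases and phagocytes, and 23 hours is enough for a partial fall.

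Could the vehicles distort our baseline? Each drug is compared with its own vehicle, and both controls sit at five times sham. A large DMSO effect should have separated them, and any smaller effect is shared with the Cl-amidine group.

We can therefore explain the result as two interventions in one pathway. Cl-amidine inhibits citrullination and trap formation, while DNase1 dismantles the DNA scaffold, allowing attached histones to clear and probably reducing further neutrophil recruitment. Both leave about 2.5 times the sham signal, and the loss of extracellular double-positive strands supports a lower trap burden with either drug.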